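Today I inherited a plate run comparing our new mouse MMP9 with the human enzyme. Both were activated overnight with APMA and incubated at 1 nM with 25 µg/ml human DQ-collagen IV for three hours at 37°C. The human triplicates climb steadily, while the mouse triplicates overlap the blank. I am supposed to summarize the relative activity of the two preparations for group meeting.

A quick slide saying that the mouse preparation is inactive would confuse failure on one substrate with failure of the enzyme. These traces are what I should expect even from good mouse MMP9, which reportedly does not digest human DQ-collagen IV detectably at this concentration.

The human wells already show that the collagen lot and reader work. What I lack is a positive control for the mouse protein. I'll put both enzymes on 25 µg/ml DQ-gelatin for half an hour, with dilutions around 1 nM for mouse and 0.25 nM for human. If the mouse wells remain flat, I'll question activation or protein quality. If they rise, the problem lies in pairing that enzyme with this collagen.

My relative activities will come from gelatin. I'll subtract the blank slope from each initial slope and divide by enzyme concentration, using only the proportional range.

I'll describe the collagen result as undetectable under our conditions. Outside evidence is sparse, and without testing mouse collagen IV I cannot separate a species mismatch from generally weaker collagen IV cleavage.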